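At first sight, I'd have taken extra monocytes in a white cell preparation for real enrichment. My reading says otherwise. Isolation makes neutrophils discharge myeloperoxidase, the enzyme by which some analysers recognise them, and the paler ones land in the monocyte category.

I've also been reading about fluorescent reporter viruses that fuse cells. Dying cells lose their glow, so untreated cultures, where infection is furthest along, can look mildly infected, and an antiviral's benefit may be obscured. In each case, the cells that have been through most are the least likely to register.

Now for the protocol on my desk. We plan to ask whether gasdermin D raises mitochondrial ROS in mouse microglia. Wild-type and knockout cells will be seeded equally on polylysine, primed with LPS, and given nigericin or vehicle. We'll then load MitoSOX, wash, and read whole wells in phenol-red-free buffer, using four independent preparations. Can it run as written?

Again I have a treatment that hits one group harder and a signal that needs the cells to hold up. I should expect that group to be undermeasured. Wild-type microglia resemble the untreated viral cultures, and knockouts the protected ones. If wild-type cells burst, they'll disappear from my total as depleted neutrophils do from theirs, and we could wrongly dismiss gasdermin D. That remains a suspicion, as the evidence is from infected macrophages.

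Those other cells can still be identified by their nuclei, but finding a nucleus won't tell me how much ROS a burst cell made. I need to prevent rupture while leaving gasdermin pores at work, which is what glycine offers.

I'll amend the protocol to run every condition with and without 5 mM glycine, from an hour before nigericin through staining, washing and reading. Before staining, we'll check that it lowers wild-type lactate dehydrogenase release to about the knockout value, easing the stimulus if necessary. With lysis matched, a wild-type excess appearing only in glycine would support a contribution that the original plan would have missed.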